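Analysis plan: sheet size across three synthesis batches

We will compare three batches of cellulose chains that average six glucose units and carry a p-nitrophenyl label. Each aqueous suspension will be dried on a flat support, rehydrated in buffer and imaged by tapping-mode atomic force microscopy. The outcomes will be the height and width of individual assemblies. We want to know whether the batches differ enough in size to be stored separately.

**Support.** All batches will go on freshly cleaved mica, where this material forms measurable sheets. On graphite it gives round, poorly tracked features, for reasons still unresolved. Both are roughly 4 nm high, so a height filter would let unreliable widths into the comparison.

**Preparation.** We will spread 60 µL at about 4 mg/mL over about 1 cm² and air-dry it for 16 hours at room temperature. After a deionised water rinse and gentle removal of droplets with carbon dioxide, we will apply a nail polish border, let it set, and add 220 µL of 50 mM sodium acetate, pH 5.0.

**Acceptance.** Using a probe of about 0.25 N/m and 5 nm tip radius, we will scan each field twice. If outlines change, we will first try less force. Only isolated sheets with repeatable outlines will qualify, and each will receive several height profiles.

**Reporting.** The dimensions need not represent the whole suspension. We will therefore compare batches, and caption every table, in terms of mica-bound, dried and rehydrated sheets.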